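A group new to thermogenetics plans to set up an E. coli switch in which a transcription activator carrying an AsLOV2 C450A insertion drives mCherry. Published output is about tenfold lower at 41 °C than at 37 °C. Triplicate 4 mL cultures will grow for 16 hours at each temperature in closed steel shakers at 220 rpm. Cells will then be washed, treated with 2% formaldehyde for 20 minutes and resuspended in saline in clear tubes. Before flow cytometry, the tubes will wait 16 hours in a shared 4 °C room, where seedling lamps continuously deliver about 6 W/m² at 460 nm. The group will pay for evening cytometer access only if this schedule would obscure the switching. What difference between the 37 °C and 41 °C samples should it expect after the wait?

The lamps deserve a look, because 460 nm is right where the LOV flavin absorbs. We can't dismiss them just because C450A prevents the normal cysteine adduct, since the flavin can still be photoreduced, and that can trigger signaling. But the cultures grow in closed steel shakers, and they reach the lamps only after 20 minutes in 2% formaldehyde. Even if the activator changes shape, fixed cells in cold saline can't turn that into new mCherry.

So we need only ask whether the wait alters the reporter already made. Could it bleach? The dose is 6 W/m² × 57,600 seconds, or about 350,000 J/m², which is 35 J/cm². Dividing by 4.3 × 10⁻¹⁹ J per photon gives about 8 × 10¹⁹ photons/cm². mCherry absorbs weakly here, so multiplying by an approximate cross section of 2 × 10⁻¹⁷ cm² gives 1,600 excitations per molecule. If we assume a bleaching probability near 10⁻⁵, we lose 1,600 × 10⁻⁵, or 1.6%. Even a considerably larger loss would take the same fraction from both samples and largely preserve their ratio.

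Could the mutant domain act as a photosensitizer? Without its cysteine, it can produce some singlet oxygen. However, it sits in the activator and isn't fused to mCherry, whose chromophore is sheltered inside a barrel among many other oxidizable proteins. To erase the switching, that damage would have to remove most of the signal selectively from the brighter sample, which is implausible.

We might also lose some fluorescence to formaldehyde, but both sets get identical treatment. Some immature mCherry may finish maturing in the cold, though after 16 hours of growth most should already be fluorescent, and maturation can't supply protein that was never made at 41 °C. Heat itself can affect growth and expression, but that is already part of the tenfold comparison we were given.

We should therefore expect the 41 °C samples to remain about tenfold dimmer than the 37 °C samples. The exact factor may differ in a new lab, but we can be quite confident that the wait won't obscure it. We can keep the schedule and skip the evening cytometer fee.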